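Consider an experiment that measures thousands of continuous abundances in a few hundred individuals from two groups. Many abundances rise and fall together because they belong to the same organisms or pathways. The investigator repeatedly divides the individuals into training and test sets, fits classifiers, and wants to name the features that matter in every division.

Ordinarily one chooses a ranking by accuracy, but correlated features substitute for each other, so different selections predict equally well. A feature selected with probability q survives ten splits, idealized as independent, with probability q¹⁰. Thus q = 0.95 gives about 60%, while 0.7 gives 3%. Stability therefore governs survival. Averaging reduces noise, so average Gini importance across 20 forests per split, cut at the sorted curve's knee, and intersect. This tends to reproduce better than SHAP, though findings vary, so compare selection frequencies on your own splits. Substitution also hides losses from repeated pruning, so inspect earlier rounds when groups separate easily.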